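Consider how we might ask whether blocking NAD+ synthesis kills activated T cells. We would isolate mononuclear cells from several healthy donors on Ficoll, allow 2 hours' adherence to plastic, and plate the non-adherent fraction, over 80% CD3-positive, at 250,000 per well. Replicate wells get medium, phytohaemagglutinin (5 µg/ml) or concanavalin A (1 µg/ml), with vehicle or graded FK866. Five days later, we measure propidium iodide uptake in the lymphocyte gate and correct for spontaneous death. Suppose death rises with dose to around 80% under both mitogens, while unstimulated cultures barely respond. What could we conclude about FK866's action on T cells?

Drug-killing assays of this kind are simplest in uniform cell lines, where the cells that see the drug are the cells being scored and stay recognizable as they die. Your cultures are mixed and change size on activation, so both assumptions deserve a look.

Up to a fifth of your cells will be B cells, NK cells and residual monocytes. Their own deaths cannot account for 80% of the gate. To mislead you, they would have to kill most of the T cells, in a way that rises with FK866 dose and occurs under both mitogens. Lectins can promote cell-mediated killing, but that would also happen in your mitogen-plus-vehicle wells, and depleting NAD+ should tend to weaken the effectors. There is also a much simpler route, since activated T cells have a high NAD+ demand and FK866 blocks their main means of replenishing it. Accessory cells probably help the mitogens work, but they are unlikely to be doing the killing.

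The other concern is that blasts enlarge and dead cells shrink, so a tight lymphocyte gate can miss both. That could shift the exact percentage, but would hardly create a dose response this large. Use a gate that includes both, and correct each condition against its own vehicle wells.

You could reasonably conclude that FK866 kills mitogen-activated T cells in a dose-dependent manner while largely sparing resting ones over five days. Propidium iodide uptake shows loss of membrane integrity, so this goes beyond arrested proliferation, and agreement between the mitogens argues against a peculiarity of either. The likeliest explanation is NAD+ depletion within the T cells themselves. Measuring NAD+ and rescuing with nicotinamide mononucleotide would establish that mechanism, while the mode of death would remain a separate question.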